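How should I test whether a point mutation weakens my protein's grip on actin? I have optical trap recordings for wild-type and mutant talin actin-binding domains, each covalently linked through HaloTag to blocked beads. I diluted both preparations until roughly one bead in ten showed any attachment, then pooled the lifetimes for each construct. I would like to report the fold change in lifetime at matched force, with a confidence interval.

Sort the events by bead before comparing anything. Even with HaloTag and good blocking, some beads may attach once and never again, probably because the pull removes protein that was only adsorbed. Anchor failure adds to the rupture rate, so a mutant that adsorbs more could look weaker. The lifetime bias is small if repeat binders supply nearly all events, but your one-in-ten figure could still be badly inflated.

For each construct, incubate the complete fusion with blocked beads lacking Halo ligand, then wash and assay identically. Tag-only beads cannot substitute. The evidence for this artifact is qualitative, so these mocks tell you how much it matters for you.

Provided both constructs survive loading and rebind observably, accept only beads with two or more loaded events, tightening the washes or cutoff if mocks qualify. Search for about six mean waiting times, set separately for each construct so a slower mutant isn't penalized. Report one-event beads and retain them in the denominator, but drop their lifetimes.

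Now calculate your ratio from accepted beads that always release in one step, and bootstrap whole beads for the interval.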